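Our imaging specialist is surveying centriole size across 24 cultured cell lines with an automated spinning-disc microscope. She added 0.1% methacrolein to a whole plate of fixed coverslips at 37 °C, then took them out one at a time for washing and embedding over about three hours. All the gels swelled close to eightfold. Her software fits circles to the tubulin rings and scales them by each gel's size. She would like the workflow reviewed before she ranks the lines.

The size of an expanded centriole depends on how long the cell spent in methacrolein, even when the gels swell equally. Diameter peaks at about 7–10 minutes of treatment, falls by roughly 15% at 20 minutes, and is down by about a third after three hours. Overfixation is the likely cause. The distortion lies in the specimen, so neither the microscope nor scaling by gel size removes it. Her ranking could largely reflect the order in which she emptied the wells.

She should rerun the plate as follows.

1. Stagger the wells so that each receives 0.1% (v/v) methacrolein for nine minutes at 37 °C. Do not rush them, as three minutes also yields undersized rings. Adding the anchor to the gel mixture is a poor shortcut because tubulin staining can become patchy.
2. End each incubation punctually with two or three PBS washes lasting 5 minutes apiece.
3. Cast gels containing 12% dimethylacrylamide, 10% acrylamide, 34% sodium acrylate, 0.0001% bisacrylamide and 1% NaCl in PBS, with 0.15% APS and 0.15% TEMED. Allow 1 hour at 37 °C.
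4. Give every gel 1.5 hours at 85 °C in pH 6.8 buffer containing 50 mM Tris, 200 mM NaCl and 200 mM SDS. Several extra hours can oversize centrioles by around a tenth.
5. Wash and expand the gels, apply antibodies, re-expand, and record each swelling factor.
6. Include a line whose native ring diameter is independently known for the same marker. Fit about 20 end-on rings at a consistent height and divide their mean by that diameter. Require agreement with the gel factor, uninterrupted staining and a preserved ratio between concentric rings.

The recommended time has a narrow evidence base and may shift with fixative or sodium acrylate lot. She can check it beforehand on the reference line at 3, 7, 10 and 20 minutes, refine denaturation afterwards, and keep whichever condition best matches the gel.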